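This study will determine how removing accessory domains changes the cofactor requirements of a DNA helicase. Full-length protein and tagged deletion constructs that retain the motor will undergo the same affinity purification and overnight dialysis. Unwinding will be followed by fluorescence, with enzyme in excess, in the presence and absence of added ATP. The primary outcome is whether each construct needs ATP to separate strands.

Identically purified constructs can differ in retained nucleotide, so full-length protein cannot control for carryover. Because evidence that carryover drives unwinding is narrow, we will test it for every construct active without added ATP.

We will compare A260/A280 across constructs, treating values near 1 as suspect, and continue dialysis until readings stabilize around 0.6. After confirming integrity by SDS-PAGE, we will assay starting and redialyzed material at matched concentrations, with and without ATP. Activity that disappears but returns with ATP will be classified as ATP-dependent, consistent with co-purified nucleotide. Only surviving activity will prompt nuclease and passive melting analyses.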